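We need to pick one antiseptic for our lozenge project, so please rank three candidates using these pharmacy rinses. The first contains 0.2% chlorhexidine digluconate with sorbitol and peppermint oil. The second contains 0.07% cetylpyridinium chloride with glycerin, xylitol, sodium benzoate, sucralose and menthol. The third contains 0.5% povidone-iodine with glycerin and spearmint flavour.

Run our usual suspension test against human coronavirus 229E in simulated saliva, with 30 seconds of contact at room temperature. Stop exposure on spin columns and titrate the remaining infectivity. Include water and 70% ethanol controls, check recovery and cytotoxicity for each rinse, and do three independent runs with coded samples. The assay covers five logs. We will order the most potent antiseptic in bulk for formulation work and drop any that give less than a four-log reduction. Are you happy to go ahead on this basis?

I am being asked to choose a lozenge ingredient from the performance of finished rinses, so I need to know how similar the exposures are. The rinses contain 2 mg/mL chlorhexidine digluconate, 0.7 mg/mL cetylpyridinium chloride and 5 mg/mL povidone-iodine. A lozenge might release a few milligrams into 10 to 20 mL of saliva over ten minutes, giving roughly 0.1 to 0.3 mg/mL. That is several times to tens of times more dilute, for twenty times as long.

Those differences could reverse the order. Iodine acts quickly, but a small dose can be consumed by salivary material. Chlorhexidine could miss four logs at 30 seconds yet do useful work over minutes. Cetylpyridinium would fall from about 2 mM to a few tenths, where binding to mucin matters more. I cannot predict the winner confidently, but I see a real risk of discarding it. With only one log between the cutoff and the assay limit, two rinses could also simply tie.

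I doubt that the sweeteners or glycerin inactivate much virus. Flavour oils, pH and benzoate pairing with cetylpyridinium are harder to dismiss, and any contribution they make will be missing from the bulk chemical. Continued killing after sampling and toxicity to the indicator cells worry me less, since the columns and the recovery and cytotoxicity checks address them. The assay should compare the bottles fairly, but that would not justify the purchase.

I would go ahead using small quantities of the three pure antiseptics in place of the rinses, each at its feasible lozenge dose per 15 mL of simulated saliva, and add a ten-minute contact time. I would keep the controls and three coded runs, apply the four-log cutoff at ten minutes, and use the 30-second result to break ties before we order in bulk.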